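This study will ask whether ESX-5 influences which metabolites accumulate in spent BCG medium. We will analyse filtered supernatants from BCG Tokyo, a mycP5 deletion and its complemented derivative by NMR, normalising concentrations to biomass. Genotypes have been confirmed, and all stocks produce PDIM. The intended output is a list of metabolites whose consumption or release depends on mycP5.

Because viable ESX-5 mutants may carry unrelated leaks despite producing PDIM, barrier testing will precede interpretation. We will compare inhibition areas around ampicillin and clavulanic acid discs on triplicate lawns of all three strains. Since this approach is extrapolated to BCG, we will choose a dose that distinguishes the parent from a leaky control. Hypersensitivity shared by mutant and complement, after PE_PGRS secretion is shown to be restored, will indicate a probable secondary defect. We will then list only metabolite changes reversed by complementation and confine conclusions to that permeable background.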